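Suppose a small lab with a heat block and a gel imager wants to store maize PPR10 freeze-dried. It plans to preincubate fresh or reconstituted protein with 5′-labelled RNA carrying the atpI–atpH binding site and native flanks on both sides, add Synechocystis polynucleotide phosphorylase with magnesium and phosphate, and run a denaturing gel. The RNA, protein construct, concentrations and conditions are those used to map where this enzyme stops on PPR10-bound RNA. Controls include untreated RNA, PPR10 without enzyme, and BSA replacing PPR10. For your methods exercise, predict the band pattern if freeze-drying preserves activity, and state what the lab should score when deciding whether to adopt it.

With magnesium and phosphate, polynucleotide phosphorylase degrades RNA from the 3′ end. It will remove the downstream flank and stall at bound PPR10, leaving the 5′ label attached. If freeze-drying preserves activity, you should see the same discrete, shortened band with fresh and reconstituted protein, extending from the labelled end through the upstream flank to just beyond the binding site. Untreated RNA and PPR10 without enzyme should remain full length. With BSA, the RNA should be largely degraded to small products, without that specific stop.

Several possible confusions are already covered. Stalling caused by RNA structure would appear in the BSA lane, and nuclease in the protein preparation would appear without enzyme. Resynthesis of tails should be negligible, because nanomolar RNA releases very little nucleoside diphosphate beside millimolar phosphate. Surviving full-length RNA would suggest failed digestion or inaccessible substrate, since correctly bound PPR10 leaves the 3′ flank exposed.

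The remaining issue is how much damage the band could conceal. Mapping experiments normally use enough protein to saturate the RNA, and as I recall PPR10 binds this site with nanomolar or tighter affinity. I do not know your concentrations, but take 100 nM protein, trace RNA and a dissociation constant of 1 nM. Occupancy is about 99%, and after losing nine tenths of the active protein it is still about 91%. Those lanes would look nearly identical, so a match under mapping conditions may show only that some activity survived.

The lab should therefore score the fraction of input label in the correctly sized stop band across matched dilutions of fresh and reconstituted PPR10, continuing until protection falls away. It should adopt freeze-drying if similar amounts of the two give half-maximal protection. Deciding from the mapping concentration alone carries a real risk of accepting a largely inactivated preparation.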